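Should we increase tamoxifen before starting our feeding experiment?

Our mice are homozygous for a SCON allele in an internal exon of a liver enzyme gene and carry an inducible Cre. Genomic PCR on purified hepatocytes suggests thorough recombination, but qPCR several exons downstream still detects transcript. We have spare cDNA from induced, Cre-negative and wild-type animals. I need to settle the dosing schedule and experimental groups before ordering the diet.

Find out what that transcript contains before changing the dose. Recombination leaves SCON's splice donor in place, and it can connect to the next native exon. This removes the cassette together with the host exon's trailing segment. Your primers count the product regardless, and extra tamoxifen would not eliminate it.

The key assay spans the trailing segment and the next exon. Run it beside your existing assay in all three groups. For each, subtract the reference gene's Ct, subtract the wild-type mean of that difference, and use the resulting ΔΔCt in 100 × 2^(−ΔΔCt).

At a locus that skips, expect the new junction to be essentially gone after induction. Leftover distant signal is then compatible with a null, provided the missing segment shifts the frame and creates an early stop. Confirm by sequencing and, ideally, a western blot. A segment divisible by three calls for a different insertion site.

Some messages can skip without Cre despite normal distant readings, so feed both wild-type and Cre-negative controls. Published alleles behave inconsistently, and how widespread skipping is remains open, so verify this explanation in your hepatocytes.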